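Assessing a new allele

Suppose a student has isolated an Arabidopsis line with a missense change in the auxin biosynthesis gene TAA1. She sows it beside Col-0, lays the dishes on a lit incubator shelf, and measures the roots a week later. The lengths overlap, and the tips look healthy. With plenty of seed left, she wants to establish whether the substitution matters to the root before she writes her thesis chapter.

Her experiment could have missed even a serious loss of TAA1 activity. The established mutant wei8 also makes roots of roughly normal length on flat, illuminated plates. A dark period followed by light shortens them, but applying that schedule to upright plates reveals much more. The roots lose direction and their meristems degenerate, defects usually associated with the wei8 tar2 double mutant. Raising auxin production genetically partly rescues both, although the reason these conditions aggravate them is unknown.

She should proceed as follows.

1. Sow Col-0, wei8 and the new line in a row on the surface of replicate plates containing MS, 1% sucrose and about 1% agar.
2. Stratify for three days at 4°C, then give two hours of light to induce germination.
3. Stand the plates vertically in darkness for three days at about 22°C.
4. Keep them vertical for four more days in continuous light.
5. Photograph the roots without disturbing them. Measure each root's length, and divide its downward base-to-tip distance by that length. This vertical growth index equals one for straight downward growth.
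6. Stain the tips with propidium iodide and image them by confocal microscopy, recording meristem size and the proportion that have degenerated.

Col-0 should descend with orderly tips, while wei8 should wander and show meristem damage. This check matters because the enhancement is documented mainly by images of one mutant from one laboratory. If the controls look alike, a healthy test line tells her nothing. She should then vary orientation and lighting and adopt whichever combination distinguishes the controls best.

Degeneration in her line need not imply a second mutation. She should confirm auxin shortage by rescue or by measuring auxin in identically grown seedlings. Normal roots would still leave other tissues and stages untested. Her figures should specify orientation and light history, with the original plates serving as a baseline.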